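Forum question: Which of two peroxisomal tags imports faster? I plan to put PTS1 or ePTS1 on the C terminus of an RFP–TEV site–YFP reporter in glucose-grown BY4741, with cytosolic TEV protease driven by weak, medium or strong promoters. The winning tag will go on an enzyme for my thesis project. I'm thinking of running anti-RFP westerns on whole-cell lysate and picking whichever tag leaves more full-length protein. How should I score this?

Best answer: Score it by where the RFP ends up. In this system, blots show no difference between PTS1 and ePTS1, although at high protease ePTS1 concentrates RFP in peroxisomes roughly ten times more strongly. Image both strong-promoter strains live by confocal microscopy, and divide mean peroxisomal RFP brightness by mean cytosolic brightness to get B. You can estimate the fraction imported before cleavage as Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. Put the tag with the higher B on your enzyme.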